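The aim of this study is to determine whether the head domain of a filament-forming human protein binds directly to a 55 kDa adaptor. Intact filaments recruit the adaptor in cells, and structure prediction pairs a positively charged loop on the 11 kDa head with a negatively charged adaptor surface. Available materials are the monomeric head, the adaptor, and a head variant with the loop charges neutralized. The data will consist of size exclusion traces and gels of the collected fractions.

The primary condition will be 20 mM HEPES, 5 mM NaCl, pH 7.2, for dialysis, incubation and chromatography. We will not rely on the standard reduction to 50 mM, because a single charged contact removed from its filament may be largely lost by 10 mM. Mixtures containing a twofold molar excess of head will stand on ice for five minutes, and precipitated samples will be excluded.

Binding will be defined as co-elution on SDS-PAGE that the individual proteins' profiles cannot explain. Loss of free head to the resin will neither invalidate a run nor count as binding. A high-salt wash and complete re-equilibration will separate injections.

As there is little precedent for the expected salt limit, we will locate it using 5, 10, 20, 50 and 150 mM NaCl.

Positive findings will require support obtained without a column, since low salt promotes nonspecific association. Native mass spectrometry starting at 5 mM ammonium acetate will provide stoichiometry. Microscale thermophoresis in running buffer with 0.05% Tween 20 will test whether the neutralized variant binds more weakly. Conclusions will be restricted to binding in vitro.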